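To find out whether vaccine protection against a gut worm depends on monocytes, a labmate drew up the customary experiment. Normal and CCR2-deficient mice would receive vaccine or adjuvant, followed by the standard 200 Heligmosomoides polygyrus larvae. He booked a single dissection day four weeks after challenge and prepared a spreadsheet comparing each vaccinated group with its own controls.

He may have no deficient controls left to dissect. Unvaccinated CCR2-deficient mice can die with gut bleeding as larvae emerge on days 7–9, while vaccinated ones live and expel their worms. The frequency is poorly established, so he should pilot a few, with humane endpoints and close observation on days 6–10. Losses would justify matched sampling on days 5–6 for larval establishment. His spreadsheet should compare the two vaccinated groups directly, with a confidence interval, use normal controls to verify infection, and display survival. A lost group must never become a zero.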